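When observations slide from one part of a system to another, the slide can be mistaken for a trend in the system itself.

I've been reading about plankton surveys towed by merchant ships. Over decades, the sampled waters can cool while the surrounding ocean warms, possibly because routes wander into colder areas. More voyages along those routes wouldn't help, since any bias that follows the calendar survives averaging.

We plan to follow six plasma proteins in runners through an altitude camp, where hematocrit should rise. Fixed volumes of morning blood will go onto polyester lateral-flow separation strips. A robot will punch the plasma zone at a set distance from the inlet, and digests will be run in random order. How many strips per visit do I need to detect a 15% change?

Before counting strips, I notice that my sampling point is tied to a landmark other than the one that may matter. If the material shifts beneath it over time, replication only sharpens a false trend. More red cells should carry the red edge toward the punch, much as a route might creep across ocean temperatures.

On glass fiber, the first 5 mm beyond that edge can give almost double the protein per area, and nobody knows why. If polyester behaves similarly, altitude could appear to raise all six proteins.

So I'll first map consecutive 5 mm sections, in triplicate, from at least two donors spanning our expected hematocrits. If the pattern holds, I'll measure from each red edge, discard 5 mm and extract the next 15 mm whole. Where replicates shift together, I'll normalize to total protein, retaining raw values. The scatter left after that will set my strip count.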